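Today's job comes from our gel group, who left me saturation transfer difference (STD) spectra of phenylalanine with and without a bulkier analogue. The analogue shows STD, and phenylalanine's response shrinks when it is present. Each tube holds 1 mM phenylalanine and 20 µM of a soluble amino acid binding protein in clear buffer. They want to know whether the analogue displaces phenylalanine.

STD reports exchange with something large, so its meaning depends on what that thing is. With gel fibres, an additive can join the solid and lower gelator STD without displacing anything. These tubes, though, hold phenylalanine far below gelling concentration, and the receptor is a protein with a fixed site count. I can read the decrease as evidence of displacement. I will titrate the analogue at constant protein and phenylalanine, calculate (I₀ − Isat)/I₀ across saturation times, and check that phenylalanine's initial build-up slope falls with dose.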